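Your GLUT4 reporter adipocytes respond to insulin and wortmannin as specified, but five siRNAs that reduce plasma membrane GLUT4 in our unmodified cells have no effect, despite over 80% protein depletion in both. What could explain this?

My best bet is that the reporter masks the phenotypes. Tagged GLUT4 can respond normally to insulin and wortmannin yet largely miss knockdown effects, since those checks only confirm PI3K dependence. Extra GLUT4 may saturate its sorting machinery, as even matching endogenous expression doubles the total, but the tag or promoter could also be responsible.

The other possibilities, in order, are these:

- The assays measure different things. If your knockdowns lower endogenous GLUT4 expression or impair differentiation, a constitutively expressed reporter scored as surface/total would miss it. Blot total GLUT4 and PPARγ, and compare unnormalised surface signals.
- The reporter assay is saturated. Try 0.1, 1 and 100 nM insulin, with an early point around five minutes, and check that detection is linear.
- The backgrounds differ. A clonal line may need less of these proteins, which a fresh, low-expressing pool from your own cells would test.
- The original effects are off-target. This is unlikely for all five, but confirm with independent oligos or rescue.

The quickest discriminating experiment is to take two of the siRNAs and measure endogenous and tagged GLUT4 in plasma membrane fractions and total lysates from both lines, provided the tag lets you resolve them. If only endogenous GLUT4 responds, the reporter is responsible. If neither responds in the reporter line, suspect background or saturation of their shared machinery. Stain surface transferrin receptor across all five knockdowns too: if it shifts similarly in both lines, that points to the reporter.

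Also reanalyse any existing images by reporter brightness, since a phenotype confined to dim cells would support overexpression. Meanwhile, rely on the endogenous measurements, and retest any other important reporter negatives in your unmodified cells.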